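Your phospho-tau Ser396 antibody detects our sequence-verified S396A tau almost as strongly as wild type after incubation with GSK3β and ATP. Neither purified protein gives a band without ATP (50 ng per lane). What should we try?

The likeliest explanation is that the antibody also recognises another GSK3β site, with pSer404 the main suspect. Your no-ATP controls show that binding depends on phosphorylation, but the mutant signal cannot come from pSer396, so don't treat this band as site-specific yet.

I'd work through it in this order:

1. Check for saturation, since 50 ng of heavily phosphorylated tau can make weak cross-reactivity look strong. Run 1, 3, 10 and 50 ng of both proteins, with the primary diluted a further fivefold and short exposures. Normalise to a phosphorylation-independent total tau antibody. If the signals separate widely, you may have usable conditions.
2. If they stay similar, preincubate the antibody with pSer396, pSer404 or unphosphorylated peptide, at about 100-fold molar excess. Blocking by pSer404 supports cross-reactivity, whereas blocking by pSer396 alone doesn't establish specificity.
3. Confirm the culprit with S396A/S404A and S396A/S400A double mutants. Phosphorylation at Ser404 primes Ser400 and then Ser396, so losing signal with S404A could implicate either neighbour.

If you need an answer sooner, test an independent monoclonal such as PHF13 against the same pair, or measure the site by LC-MS/MS. PHF-1 won't settle it, because its epitope involves both Ser396 and Ser404.

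Should the mutant signal persist at low loading, send technical support the blots and lot number, and request a replacement or credit.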